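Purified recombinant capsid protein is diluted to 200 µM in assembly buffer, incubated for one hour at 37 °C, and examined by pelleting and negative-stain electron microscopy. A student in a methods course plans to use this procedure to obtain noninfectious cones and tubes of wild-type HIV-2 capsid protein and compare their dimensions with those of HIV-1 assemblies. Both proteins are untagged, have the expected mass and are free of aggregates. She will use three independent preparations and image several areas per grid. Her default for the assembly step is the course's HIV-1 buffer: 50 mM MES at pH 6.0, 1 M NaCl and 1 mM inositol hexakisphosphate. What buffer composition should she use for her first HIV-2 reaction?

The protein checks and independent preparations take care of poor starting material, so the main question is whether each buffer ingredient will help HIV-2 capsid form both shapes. Inositol hexakisphosphate (IP6) has the best claim to transfer, because it binds a conserved ring of positive residues. The salt and pH act more broadly on protein surfaces, where the two viruses differ. In particular, choosing 1 M NaCl means choosing chloride as well as an ionic strength. Strongly hydrated anions such as glutamate often promote protein association better, which could matter for a subunit that assembles reluctantly.

Nothing in her quality checks predicts whether HIV-2 is such a case. It took experiments to show that NaCl can yield no particles at all, while glutamate tends to turn the solution cloudy in minutes. The effect of acidity is equally empirical: a pH that suits HIV-1 cones tends to give HIV-2 spheres, and neutrality is better for cones and tubes. The evidence is limited and laboratories disagree, so neither the explanation nor the remedy is assured.

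She should begin with 50 mM potassium HEPES, pH 7.0, containing 1 M potassium glutamate and 1 mM IP6. Comparing turbidity at 350 nm with a parallel reaction in the default buffer will show whether the change helps, and her planned microscopy must then establish that the scattering material is ordered.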